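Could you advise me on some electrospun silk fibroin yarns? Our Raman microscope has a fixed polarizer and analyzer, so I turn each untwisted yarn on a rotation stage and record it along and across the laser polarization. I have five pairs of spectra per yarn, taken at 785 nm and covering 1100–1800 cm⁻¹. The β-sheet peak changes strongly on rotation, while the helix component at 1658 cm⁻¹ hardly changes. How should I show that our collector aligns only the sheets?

Hold that claim until you have examined the helical bands at 1266 and 1416 cm⁻¹. At 1658 cm⁻¹, aligned α-helices scatter more strongly along the yarn and aligned 3₁-helices more strongly across it. A yarn containing both can look unchanged on rotation.

Keep the spot, focus and power constant, and do not normalize the spectra separately. Fit each pair together over 1150–1750 cm⁻¹, sharing peak positions, widths and shapes. From the heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1658, 1266, 1241 and 1416 cm⁻¹. Take errors from your five pairs and about 15 refits with perturbed starting values. The coil peak at 1640 cm⁻¹ should give roughly zero, which helps check your rotation.

If 1266 and 1416 cm⁻¹ are clearly polarized, your helices are oriented, probably as a mixture of both types. The 1241 cm⁻¹ band can only support this, because sheets contribute there too. Write "consistent with random" only if all four values are close to zero with small errors. Evidence for this cancellation is limited, so let these bands decide whether it happens in your yarns.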